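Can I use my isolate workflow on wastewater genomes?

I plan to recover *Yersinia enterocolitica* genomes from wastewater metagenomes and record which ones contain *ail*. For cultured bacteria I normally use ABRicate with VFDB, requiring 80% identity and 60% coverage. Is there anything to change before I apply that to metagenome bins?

Annotate the bins with Bakta and extract *ail*. In biotype 2/3, 4 and 5 assemblies, that recovers carriers which your settings, with one VFDB version, miss wholesale despite finding other virulence genes. This hasn't been established for bins, but don't assume they escape.

Trust the screen alone only after your unchanged pipeline detects confirmed *Y. enterocolitica* carriers of your lineages and leaves a non-carrier negative. A related species won't do. Since bins can also lose genes through incompleteness, report the copies you extract and mark incomplete, negative bins as undetermined.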